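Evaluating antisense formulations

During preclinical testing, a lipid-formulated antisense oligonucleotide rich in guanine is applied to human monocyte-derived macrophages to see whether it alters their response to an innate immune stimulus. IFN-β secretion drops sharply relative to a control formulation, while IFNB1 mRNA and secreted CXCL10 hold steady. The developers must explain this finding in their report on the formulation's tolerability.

Measure viability and translation, both overall and per transcript, before calling the formulation well tolerated. CXCL10 can escape a shutdown that silences interferon in monocytes, and these macrophages need their own test. Around eight hours after delivery, apply 100 µg/ml cycloheximide and fractionate cytosol on 10–50% sucrose. Reduced polysome absorbance at 254 nm signals global repression. Give four fractions equal foreign RNA before extraction, perform RT-qPCR, and normalize each transcript's 2^(Ct_spike − Ct_target) values to sum to one. Escape moves CXCL10 toward heavy polysomes as IFNB1 leaves them.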